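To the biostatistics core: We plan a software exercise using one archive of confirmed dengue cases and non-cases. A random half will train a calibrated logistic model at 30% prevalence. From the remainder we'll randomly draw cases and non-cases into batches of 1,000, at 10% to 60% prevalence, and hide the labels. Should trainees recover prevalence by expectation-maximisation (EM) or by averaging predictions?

This resembles a risky transfer, because EM takes each class's score distribution as given, and errors in a given spill into the unknown. Between real hospitals it tends to overestimate dengue, probably by reading site differences as extra cases, so there we'd ask for confirmed local diagnoses.

That failure needs cases or non-cases to differ systematically from their training counterparts. Yours are drawn at random from the same archive, so only the mixing proportion changes. This is exactly the condition, called label shift, for which EM was derived.

Use EM. Averaging would drag every batch towards 30%, whereas EM should recover each proportion within sampling error. Start it at the training prevalence and iterate until the estimate settles.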